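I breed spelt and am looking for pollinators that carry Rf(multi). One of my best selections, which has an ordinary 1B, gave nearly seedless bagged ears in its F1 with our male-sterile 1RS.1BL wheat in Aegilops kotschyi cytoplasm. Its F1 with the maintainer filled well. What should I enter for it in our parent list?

Enter it as unresolved. A working Rf(multi) can give a barren F1 in this cytoplasm, even when the maintainer cross is fertile. Pollinate the barren plants with the 1RS.1BL maintainer, pick out progeny carrying the spelt 1BS by markers, and bag their ears beside a known single-dose restorer. Similar seed set, around 2 per spikelet, means the allele works. Continued sterility calls for more backcrosses and another tester. The evidence for such recovery is limited, so let these progeny decide for your spelt, and test any intended hybrid directly.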